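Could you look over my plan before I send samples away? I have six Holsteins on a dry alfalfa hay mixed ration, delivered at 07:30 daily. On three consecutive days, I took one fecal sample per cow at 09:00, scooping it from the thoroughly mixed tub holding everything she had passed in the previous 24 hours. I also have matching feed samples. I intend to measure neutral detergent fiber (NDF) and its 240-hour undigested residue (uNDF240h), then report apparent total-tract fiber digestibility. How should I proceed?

Send the samples you have and use the ordinary marker calculation, with no adjustment for the hour.

Collection time matters when a sample is a fresh grab from the cow. On a dry ration delivered once each morning, fecal uNDF240h tends to be low during the first four hours and near its peak at about twelve. A fresh grab at 09:00 would probably understate fiber digestibility, and I would suggest moving to eight hours after feeding.

Your scoops, however, came from each cow's entire mixed daily output. The marker-rich and marker-poor feces were already combined in the amounts she produced, so 09:00 is merely when you visited the tub.

Dry and grind the feed and feces, and have both analyzed for NDF and uNDF240h on a dry matter basis. Then calculate each cow's daily value:

Digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]

Average the three days within each cow, and report the mean and spread across the six animals. State in your methods that the samples came from complete 24-hour collections.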